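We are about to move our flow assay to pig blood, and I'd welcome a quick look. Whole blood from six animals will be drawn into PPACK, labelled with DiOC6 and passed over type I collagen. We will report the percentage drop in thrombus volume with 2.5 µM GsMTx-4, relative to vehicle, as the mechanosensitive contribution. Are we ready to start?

Your last step assumes that the blocker removes exactly one thing. When it also weakens something else that pushes the same way, the intended target collects credit for both. Honey researchers face this with catalase, which they add to remove peroxide. It also blunts a second antibacterial compound, methylglyoxal, so peroxide can look more important than it is.

In human platelets, 2.5 µM GsMTx-4 takes about 40% off the calcium response of P2X1, an ATP-gated channel that helps build thrombi in whole blood. I can't assume the same size in pigs, but your percentage may well come out too large.

So make two additions before starting. Using washed pig platelets with Fura-2, external calcium and apyrase, test GsMTx-4 against the response to 10 µM α,β-methylene ATP, and establish that the P2X1 antagonist NF449 abolishes that response at 1 µM. Then include NF449 and NF449 plus GsMTx-4 in each animal's runs. Take your estimate from the drop between those two, stating that NF449 alone is the denominator.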